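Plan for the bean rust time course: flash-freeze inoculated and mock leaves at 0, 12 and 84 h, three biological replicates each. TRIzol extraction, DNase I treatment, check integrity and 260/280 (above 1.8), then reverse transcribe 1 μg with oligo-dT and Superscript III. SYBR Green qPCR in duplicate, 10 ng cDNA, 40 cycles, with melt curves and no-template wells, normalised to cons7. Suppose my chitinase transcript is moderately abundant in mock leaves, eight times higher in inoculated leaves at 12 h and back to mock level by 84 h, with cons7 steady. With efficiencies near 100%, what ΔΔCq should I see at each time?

You should see a ΔΔCq of about 0 at 0 h, −3 at 12 h and 0 at 84 h, taking the mock leaves at each time as the calibrator. The first value assumes that the 0 h leaves are frozen before any response begins.

For each sample, average the duplicate wells and calculate ΔCq as the chitinase Cq minus the cons7 Cq. ΔΔCq is then the mean inoculated ΔCq minus the mean mock ΔCq. At 100% efficiency the product doubles every cycle, so eight times as much template reaches threshold three cycles earlier. For illustration, if cons7 reads 20 in both groups at 12 h, while chitinase reads 24 in mock and 21 in inoculated leaves, ΔCq falls from 4 to 1. Relative expression, 2^(−ΔΔCq), is therefore 1, 8 and 1 across the time course.

By 84 h, some of the RNA in inoculated leaves will be fungal, which could seem to threaten the comparison because the same total amount goes into each reverse transcription. However, fungal RNA dilutes the plant chitinase and cons7 transcripts equally. Even if it made up a fifth of the total, both Cq values would rise by only about 0.3 cycle, and that shift would cancel in the subtraction. The return to zero thus reflects a real return to mock expression.

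A moderately abundant transcript should be comfortably measurable from 10 ng of cDNA. Expect biological replicates to scatter by roughly half a cycle, so the zeros will not be exact, but a three-cycle shift should stand out clearly. Run the statistics on the ΔCq values, with three biological replicates per group, and convert to fold change for presentation.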